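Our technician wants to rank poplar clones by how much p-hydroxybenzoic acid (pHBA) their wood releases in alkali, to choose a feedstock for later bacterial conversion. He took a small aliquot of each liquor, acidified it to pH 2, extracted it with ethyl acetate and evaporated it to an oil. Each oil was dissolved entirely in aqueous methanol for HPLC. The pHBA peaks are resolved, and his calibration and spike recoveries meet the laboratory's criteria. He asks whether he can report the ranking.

A hasty verdict would reject these values because oils extracted at pH 2 can make poor bacterial feeds. That concern applies when the oil is neutralized and given to cells. Acids extracted alongside pHBA then consume extra base, sometimes bringing the total to about four ammonium ions per pHBA, and conversion suffers. For that purpose, one extracts near pH 5.5, back-extracts into water and checks the cation-to-substrate ratio.

These oils went entirely into HPLC samples. Nobody neutralized them with ammonia, and no culture will receive them, so there is nothing to inhibit. Other acids would matter here only if they disturbed recovery or overlapped the analyte, and his spike recoveries and resolved peaks address both possibilities. Acidifying well below the pKa of pHBA is a sound, standard way to extract it for measurement.

He should multiply each concentration by its sample volume, scale from the aliquot to the whole liquor, and divide by the dry mass of wood. He can then report the ranking with its usual replicate uncertainty, without repeating any extraction.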